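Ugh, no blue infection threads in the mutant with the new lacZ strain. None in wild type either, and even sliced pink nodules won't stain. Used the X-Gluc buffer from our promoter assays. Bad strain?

The strain is probably fine, but the substrate is wrong. X-Gluc detects GUS, whereas lacZ needs X-Gal. Pink nodules show that the bacteria infect perfectly well.

Take fresh roots and fix them in 1.25% glutaraldehyde in 0.1 M sodium phosphate, pH 7, for about an hour in the hood, starting with a brief vacuum. This suppresses the plant's own galactosidase while sparing the bacterial enzyme. Wash three times, then stain in the same phosphate buffer with 10 mM KCl, 1 mM magnesium sulfate, 5 mM each of potassium ferricyanide and ferrocyanide, and 0.8 mg/mL X-Gal, added fresh from a 20 mg/mL stock in DMF. Leave out the EDTA used in GUS buffer, since LacZ needs magnesium. Incubate overnight in the dark at 28 to 30 °C. Roots harvested 5 to 10 days after inoculation are usually good for threads.

Try a few sliced wild-type nodules first, alongside an uninoculated root for background. The nodules should turn blue within a few hours. If they don't, streak the strain on an X-Gal plate with its antibiotics, and compare it with the untagged parent on X-Gal alone. White colonies send you back to the freezer stock. Blue colonies with white nodules suggest overfixation or plasmid loss in the plant, so shorten the fixation, then try a stable reporter plasmid such as pXLGD4.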